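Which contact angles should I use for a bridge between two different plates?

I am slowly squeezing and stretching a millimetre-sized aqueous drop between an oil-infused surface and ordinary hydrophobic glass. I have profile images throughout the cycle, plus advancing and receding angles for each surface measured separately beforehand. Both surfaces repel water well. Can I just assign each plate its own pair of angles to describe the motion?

That should work at the infused plate, but it can fail badly at the glass. Oil can cloak the drop and reach the other side. Calling the glass lubricated does not fix this either. A texture holds a continuous film, whereas plain glass may be only partly wetted by oil, even with a chemically similar coating. The resulting ridge pins the contact line.

Extract radius and angle at both ends, and plot them against gap, keeping stretching and compression apart. Expect nearly all the sliding at the infused end, at a steady angle. The glass end should stay almost still and sweep roughly twice its dry angle range, in a sloping loop without plateaus. Use that loop as your description.

Next, inflate and deflate a sessile drop on the glass before and after oil reaches it. A wider range points to ridge pinning. Confirm transfer with dyed oil, since the ridge may be invisible.

The ridge is inferred from limited evidence. Fast motion, or a coating that sustains an oil film, may behave differently.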